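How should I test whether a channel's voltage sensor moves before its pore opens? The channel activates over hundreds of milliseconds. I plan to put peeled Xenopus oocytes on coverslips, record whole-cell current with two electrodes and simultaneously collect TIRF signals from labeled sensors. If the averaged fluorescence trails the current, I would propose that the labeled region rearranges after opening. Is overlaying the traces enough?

Your fluorescence comes only from membrane resting on the coverslip, and on bare glass that membrane follows voltage slowly. Most of your current comes from membrane facing the bath. An overlay could therefore show the sensor trailing the pore even if it really moves first.

Coat the glass with polyethylenimine (PEI) of molecular weight near 750,000. The bottom of the cell will clamp much faster, and TIRF will still resolve individual spots.

Begin by cleaning coverslips in piranha solution, for which three parts 30% hydrogen peroxide go slowly into seven parts concentrated sulfuric acid. You must be trained, wear protection and work in a fume hood. Allow no organics nearby and never close the container. Rinse the glass abundantly and hold it in water.

Prepare a saline of 96 mM NaCl, 2 mM KCl, 1 mM MgCl₂, 1.8 mM CaCl₂ and 20 mM HEPES, for which pH 7.4 is a sensible choice. When you are ready to record, nitrogen-dry a coverslip and seat a cured silicone chamber on top. Add PEI at about 8.6 mg/mL in the saline, wait 30 minutes and wash it out thoroughly, finishing with the chamber full of saline. Shrink your oocyte in hypertonic solution, take off the vitelline membrane and ease it onto the glass.

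Work at around 14°C with pulses of 0.6 to 3 seconds, which suit your slow channel. Confirm that the averaged spots reproduce the macroscopic fluorescence response.

Your argument could rest on a brief delay, and the coating does not promise submillisecond clamping. So also record the underside's step response using di-8-ANEPPS, a fast voltage dye, on coated and bare coverslips. Delays comparable to the charging time should be measured separately by cut-open clamp. Propose a rearrangement after opening only if the lag persists on PEI and is several times longer than charging there.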